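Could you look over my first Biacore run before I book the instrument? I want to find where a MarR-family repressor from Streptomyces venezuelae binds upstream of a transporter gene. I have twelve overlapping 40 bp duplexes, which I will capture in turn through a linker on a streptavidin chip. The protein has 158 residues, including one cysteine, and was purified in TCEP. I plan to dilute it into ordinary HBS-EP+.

Add fresh 1 mM DTT to both running and dilution buffers from your first screen. HBS-EP+ lacks reductant, and diluted TCEP is unreliable protection. One cysteine per monomer can link dimers through disulfides. Because SPR measures mass, these multimers may give strong signals on every duplex, hiding the operator.

Screen at 10, 100 and 1,000 nM, including an unrelated probe. If everything binds, pre-reduce the protein and repeat with fresh DTT before trying dilution, salt or competitor. Evidence for this effect is limited, so check by comparing reduced and untreated protein.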